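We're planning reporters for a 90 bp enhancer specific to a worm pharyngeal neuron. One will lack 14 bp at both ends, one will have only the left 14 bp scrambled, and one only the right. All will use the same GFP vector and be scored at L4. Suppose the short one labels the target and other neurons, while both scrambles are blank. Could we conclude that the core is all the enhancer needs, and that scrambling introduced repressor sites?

That reading lets one kind of perturbation overrule another, as though they tested the same thing. Taking sequence out and changing it in place produce different molecules, and both results can be valid.

Your short construct would show that the core has some activity when isolated, with a wider pattern than normal. To dismiss the scrambles, you would need two nonoverlapping changes each to have created a repressor site by chance. That is possible, but you would risk throwing away your best evidence that the ends matter.

So no: a core can work alone and still be silent between mutated flanks, and its sufficiency doesn't make those flanks expendable in the full element. They might counteract repression within the core, but that is unproven, and wouldn't by itself explain why the core works alone.

Replace each end with a second, unrelated 14 bp sequence. Renewed silence would argue strongly against accidental sites. Complete the set with the double substitution, single-end deletions and intermediate native truncations. Verify blank constructs in several independent lines carrying a transformation marker, next to the intact 90 bp, and report the deletion and substitution outcomes separately.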